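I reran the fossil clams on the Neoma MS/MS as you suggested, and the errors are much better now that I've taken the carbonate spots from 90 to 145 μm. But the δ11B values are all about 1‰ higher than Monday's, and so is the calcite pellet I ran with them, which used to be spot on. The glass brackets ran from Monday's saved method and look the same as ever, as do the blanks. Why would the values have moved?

The likeliest cause is that your carbonates went to 145 μm while the glass stayed at Monday's settings. On a Neoma MS/MS with a nanosecond laser, carbonate δ11B tends to read high when the sample beam is wider than the glass beam, possibly because wider beams make coarser aerosol. The unchanged glass can't correct for that. The pellet moving by the same amount points to an analytical offset.

Keep the glass and carbonate diameters within 10 μm, with the same fluence, repetition rate and ablation mode. Match diameter rather than ablated mass, even if the pellet ablates faster than the glass.

To check, run the pellet five times each at 90 and 145 μm, alternating sizes, with glass at both its saved setting and 145 μm. If the pellet comes right with both at 90 μm, you have your cause. If it also comes right with everything at 145 μm, update the glass method and keep your better precision. An offset may remain with so wide a beam, in which case use a smaller matched size or normalise to a carbonate standard ablated exactly like the clams.

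If the pellet is high at both matched sizes, compare gas flows, torch position and prefilter settings with Monday's and retune. Then try a fresh pellet surface.

Today's data are probably recoverable. Provided the pellet's offset was steady, normalise the clams to it and propagate its uncertainty. It then stops being an independent check, and the bias can differ between pellet and shell, so confirm the correction with a second carbonate standard and a few repeat clam spots with matched beams.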